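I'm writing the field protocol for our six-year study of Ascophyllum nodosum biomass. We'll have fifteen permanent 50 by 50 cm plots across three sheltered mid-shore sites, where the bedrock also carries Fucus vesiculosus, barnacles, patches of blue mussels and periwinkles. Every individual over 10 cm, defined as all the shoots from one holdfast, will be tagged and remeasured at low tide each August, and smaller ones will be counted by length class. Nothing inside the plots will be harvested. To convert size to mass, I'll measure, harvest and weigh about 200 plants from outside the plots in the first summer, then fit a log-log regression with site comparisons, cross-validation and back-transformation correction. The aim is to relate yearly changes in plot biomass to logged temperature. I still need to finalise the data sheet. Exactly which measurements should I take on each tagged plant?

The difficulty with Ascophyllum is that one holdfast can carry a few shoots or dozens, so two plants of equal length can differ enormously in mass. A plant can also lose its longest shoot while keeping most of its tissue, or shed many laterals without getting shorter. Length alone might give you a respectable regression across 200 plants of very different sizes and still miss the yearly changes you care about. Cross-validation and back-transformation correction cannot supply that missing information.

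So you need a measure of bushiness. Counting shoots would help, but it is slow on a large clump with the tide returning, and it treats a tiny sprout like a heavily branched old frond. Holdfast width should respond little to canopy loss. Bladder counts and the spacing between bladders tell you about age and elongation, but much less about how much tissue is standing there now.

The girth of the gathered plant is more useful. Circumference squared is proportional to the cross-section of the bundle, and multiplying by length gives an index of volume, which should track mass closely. That assumes the bundle contains only seaweed and can be gathered without damage. A harvested plant can be cleaned and teased apart, but what about a tagged one living beside mussel patches for six years? In a good settlement year, young mussels could lodge in its canopy and fasten the shoots together. Measuring around them would exaggerate its mass, while separating the shoots could snap off tissue you meant to follow. Settlement might itself vary with temperature, so the error could mimic the very relationship you are testing.

Near the holdfast, the shoots are already close together, and you can measure their combined thickness while leaving the canopy alone. I would accept a probably weaker regression in return for that repeatability.

On each tagged plant, record maximum length and the circumference of all shoots at one set height, about 2 cm above the holdfast. Take the same pair on the calibration plants and predict their cleaned mass from those. Standardise the tape position and tension, because a few millimetres matter on so small a girth.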